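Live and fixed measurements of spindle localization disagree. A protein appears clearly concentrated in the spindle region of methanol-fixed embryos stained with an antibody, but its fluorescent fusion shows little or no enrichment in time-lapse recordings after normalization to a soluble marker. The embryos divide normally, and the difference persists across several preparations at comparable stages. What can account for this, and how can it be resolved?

Most likely, methanol fixation washes out soluble protein while retaining a small bound pool, exaggerating enrichment. The two measurements also differ, because only the live one is divided by a marker. That corrects for space free of yolk and organelles, but hides real enrichment if the marker itself accumulates, as dextran does in the spindle region of early C. elegans embryos.

The quickest test is to fix embryos expressing the fusion, stain for both tag and protein, and compare plain spindle-to-cytoplasm ratios with live values. Process embryos expressing the free fluorescent protein alongside.

- If the fusion is enriched only after fixation, suspect extraction. Formaldehyde fixation before permeabilization should reduce the contrast.
- If live and fixed ratios agree without normalization, and the free fluorescent protein looks similar, the enrichment reflects accessible space.
- If the marker is more enriched than the free fluorescent protein in live embryos, you are overcorrecting. Use a free fluorescent protein or labeled polyethylene glycol instead, checking that its ratio settles near one in your system.
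- If the antibody shows enrichment but the tag does not, the fusion may be impaired, cleaved or overexpressed. Check its size and level by western blot, then try an endogenous tag at the other end.
- If spindle staining survives depletion of the protein, the antibody is cross-reacting and needs purifying or replacing.

Normal division doesn't validate the fusion if untagged protein is still present. If the result remains ambiguous, photobleach the spindle region and nearby cytoplasm. Slower recovery at the spindle, absent for the soluble marker, supports a bound pool hidden by free protein, although very rapid binding can escape detection.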